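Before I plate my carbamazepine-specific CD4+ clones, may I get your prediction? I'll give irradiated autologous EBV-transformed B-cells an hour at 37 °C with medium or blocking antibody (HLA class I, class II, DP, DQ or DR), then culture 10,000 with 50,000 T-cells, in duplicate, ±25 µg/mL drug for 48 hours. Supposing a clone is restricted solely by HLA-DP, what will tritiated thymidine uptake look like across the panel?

I'd expect strong uptake with carbamazepine alone, falling towards background with anti-DP or anti-class II, and staying high with anti-class I, anti-DQ or anti-DR. All the drug-free wells should be low, since the irradiated B-cells incorporate little thymidine.

Your clone needs to see drug with DP, so only the two antibodies covering DP should interrupt recognition. Could adding antibody suppress proliferation regardless of its target? Well, that should also pull down the class I, DQ and DR wells, so at comparable concentrations they already serve as controls. If those three spare the response while two separate antibodies that bind DP both block it, I'd call the clone DP-restricted. Go ahead and plate.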